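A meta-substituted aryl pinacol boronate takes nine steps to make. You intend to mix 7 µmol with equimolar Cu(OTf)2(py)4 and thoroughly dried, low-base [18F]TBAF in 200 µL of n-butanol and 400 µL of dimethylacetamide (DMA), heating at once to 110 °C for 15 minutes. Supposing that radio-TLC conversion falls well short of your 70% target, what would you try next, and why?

Model answer: Wet fluoride is the customary suspect, but this fluoride will have been thoroughly dried.

The procedure does, however, ask what may be consecutive chemical events to begin together. If an early association between two components prepares them to react with another, starting everything at once can leave the reaction sluggish. Adding more of the last component may partly compensate, and so appear to confirm that it was lacking.

Here the early event is probably formation of a copper–fluoride complex, and the later one is transmetalation from boron. Raising the boronate to 12 µmol would be likely to improve conversion. I might then commit nearly twice as much of a nine-step precursor to every run without discovering that less would do.

My next experiment would keep 7 µmol and pre-stir the copper with the fluoride, which can roughly double conversion at low loading. I would add about 4.9 mg of copper complex in 100 µL of DMA to the fluoride in n-butanol and stir for 5 minutes at room temperature. The boronate, in the remaining 300 µL of DMA, would go in just before heating. Because the benefit is not established across substrates, I would run both sequences in replicate, and adjust the loading only afterwards, with the pre-stir in place.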